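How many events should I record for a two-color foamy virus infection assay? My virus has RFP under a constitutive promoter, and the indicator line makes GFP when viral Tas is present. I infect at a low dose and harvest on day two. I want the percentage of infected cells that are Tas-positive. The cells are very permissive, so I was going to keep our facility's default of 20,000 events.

You will probably need far more. Expect only around 10% of red cells to turn green, because constitutive RFP also marks silent or defective genomes. A Tas-linked marker would hide those cells.

Divide the number of double positives you want by (red fraction × green share). At 1% red, getting 400, for about 5% relative error, takes 400,000 cells. Your default would yield about twenty.

That 10% has not been established broadly, so measure both fractions in a low-dose pilot and recalculate for each condition.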